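A mechanism can fail unnoticed when another delivers the same result.

Lamins, for example, assemble into a mesh lining the nucleus, but many also carry a lipid anchor. A mutant that assembles poorly can sit in the right place, held by the anchor alone.

Likewise, Arabidopsis mutants that pass a silencing RNA poorly between cells still show its bleaching effect around veins, probably because the RNA also travels in sap and through less affected channels.

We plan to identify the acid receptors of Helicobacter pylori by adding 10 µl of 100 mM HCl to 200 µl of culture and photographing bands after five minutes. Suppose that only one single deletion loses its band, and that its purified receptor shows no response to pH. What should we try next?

Each deletion leaves other receptors available, and these could sustain escape as the anchor sustains location and the sap probably sustains bleaching. We may have discarded the real sensors.

Our assay also needs a different stimulus, for a separate reason. This addition acidifies the entire chamber, which probably explains why a bandless mutant can flee a local gradient as well as wild type. Salt controls and complementation cannot separate gradient from background pH.

Retest every strain beside a microinjection needle releasing about 0.4 picolitres of 100 mM HCl per minute. Record at least three movies per strain, counting swimmers before insertion and over the next thirty seconds. Include double deletions, especially of the receptors that seemed dispensable, and seek a pair whose loss ends escape.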